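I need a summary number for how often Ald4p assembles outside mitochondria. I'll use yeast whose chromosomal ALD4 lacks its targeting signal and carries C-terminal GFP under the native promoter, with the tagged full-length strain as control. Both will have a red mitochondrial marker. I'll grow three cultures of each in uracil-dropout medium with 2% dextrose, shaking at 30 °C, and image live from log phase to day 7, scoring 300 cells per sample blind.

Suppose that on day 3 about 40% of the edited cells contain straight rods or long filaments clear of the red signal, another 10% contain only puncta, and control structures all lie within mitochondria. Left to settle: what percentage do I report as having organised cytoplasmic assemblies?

The number depends on which shapes count as evidence of organisation. A truncated, tagged enzyme in the wrong compartment could misfold and collect in inclusion bodies. However, these usually appear as rounded or irregular foci, whereas straight rods and long filaments point to ordered packing. Ald4p also forms elongated structures within mitochondria, and the native promoter limits the risk of overexpression. To undermine the main count, amorphous deposits would have to mimic rods in many cells, which is unlikely. The concern does apply to the puncta, which could be either short assemblies or aggregates.

Location could be misjudged if the red marker faded in older cultures, making mitochondrial structures look cytoplasmic. Here the edited protein lacks its targeting signal, and control structures all lie within marked mitochondria under the same conditions, so a substantial error is unlikely.

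The figure to report is about 40% of edited cells on day 3, defined as cells containing Ald4p-GFP rods or filaments outside mitochondria, with the mean and spread of the three cultures. The further 10% should be listed separately as puncta only, and no extramitochondrial structures were seen in the control. The combined 50% describes cells with any visible structure. The 40% describes organised morphology in this construct and makes no claim about reversibility or regulation, which would need a separate test such as refeeding with fresh glucose medium.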